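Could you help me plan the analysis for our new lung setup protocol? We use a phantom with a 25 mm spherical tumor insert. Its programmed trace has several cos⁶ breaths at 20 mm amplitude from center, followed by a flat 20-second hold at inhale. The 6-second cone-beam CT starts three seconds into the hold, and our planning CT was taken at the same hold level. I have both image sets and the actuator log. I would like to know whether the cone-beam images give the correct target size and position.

You can use a straightforward comparison of the two contours.

Short cone-beam scans become misleading when a target makes large, exhale-weighted excursions during acquisition. Few projections catch it near inhale, and the contourable envelope can drop suddenly to little more than the target at exhale. For a 2 cm target, expect that from about 15 mm amplitude. Your acquisition, however, runs from the third to the ninth second of a 20-second hold. Every projection sees the insert in the same place, and the earlier breaths have no effect on the image.

1. Take the held position from the actuator log for each scan and put it in your report. This documents where the insert was meant to be.
2. Work out the physical volume from πd³/6. A diameter of 2.5 cm gives about 8.2 cc. That is the reference for both images, with no term added for travel.
3. Apply one segmentation procedure to both sets. You can start with a −600 HU threshold and tidy artifacts manually under an unchanging lung window. Threshold choice and slice thickness can shift the boundary slightly, so record both.
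4. Align the scans rigidly on the fixed phantom shell. Leave the insert out of the match, since its position is what you are testing.
5. Measure each contour's volume and its diameter along all three axes. You should see a round object close to 25 mm across in both.
6. Measure the displacement between the contour centers, and judge the size and position differences against your department's tolerances.

A compact contour near 8 cc is the correct result for this protocol. Should the images disagree, look at hold reproducibility, alignment and segmentation. If they agree, report that the fast scan reproduces the target's size and position under breath-hold conditions in this phantom.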